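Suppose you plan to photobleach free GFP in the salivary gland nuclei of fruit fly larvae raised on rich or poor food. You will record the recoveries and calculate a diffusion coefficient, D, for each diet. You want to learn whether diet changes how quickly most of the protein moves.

**Would a lower D settle it?**

No. A few percent of slow molecules, if present, can lower a single D without changing the fast D. Such model dependence is established for EYFP in feline kidney cells.

**Should you assume flies have that pool?**

No. Labs report conflicting results, and hindered diffusion can imitate a pool, so check both diets.

**How should you proceed?**

Simulate your actual bleach timing and nuclear outlines, fitting one component first. Accept a second only if it eliminates a reproducible mismatch, then compare fast D and slow fraction separately.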